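**Setting a zero**

A hasty reader would dismiss faint antibody staining in a gene-edited mutant as background, especially if mass spectrometry finds no protein. Yet damaging the start of a gene can leave some production, probably from a later starting point. Using that mutant as the blank then subtracts real protein from every sample.

Small disabling changes can leave a remainder that one test misses and a keener test detects.

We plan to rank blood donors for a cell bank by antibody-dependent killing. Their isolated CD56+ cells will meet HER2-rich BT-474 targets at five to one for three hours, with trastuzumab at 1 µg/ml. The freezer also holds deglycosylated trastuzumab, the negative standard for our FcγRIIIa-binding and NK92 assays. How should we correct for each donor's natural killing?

That standard, like the mutant, has been altered without being removed, and owes its reputation to less sensitive tests. Binding and NK92 assays correspond to mass spectrometry, and primary cells to the stain. Using it for the correction would count antibody-driven lysis as natural killing, and could lead us to reject responsive donors. Unlike the geneticist, we need no new mutant for a true zero, since we can leave the antibody out.

With primary cells, deglycosylated trastuzumab is roughly 200-fold less potent than its parent, but still gives about 40% of the parent's lysis at 1 µg/ml.

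1. Measure each donor's natural killing with effectors and targets alone.
2. Titrate both antibodies as active reagents, in tenfold steps from 0.0001 to 1,000 ng/ml.
3. Subtract natural killing from both curves, and rank donors on the corrected parent values.
4. Label the deglycosylated form negative only where it matches that donor's antibody-free wells.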